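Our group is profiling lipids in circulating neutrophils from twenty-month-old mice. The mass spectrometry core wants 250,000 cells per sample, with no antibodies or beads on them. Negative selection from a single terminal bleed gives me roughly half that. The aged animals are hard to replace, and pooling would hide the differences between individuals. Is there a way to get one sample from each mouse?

Most people would start by adding a slow spin to clean up the blood. That takes out free platelets, but mouse neutrophils often have others stuck to their surface, and those cells tend to be lost during negative selection. A mobilizing drug would raise your counts at the cost of altering the population you want to profile.

First look for CD41 on Ly6G-positive cells in unprocessed blood. If it is frequent, and the complexes are not themselves your subject, seek approval to deplete platelets before bleeding. Inject anti-GPIbα intravenously at around 2 µg/g, wait several hours to a day, and confirm by CD41 that more than 90% of platelets are gone. Handle the mice carefully, then collect into anticoagulant.

A doubling is plausible but poorly established, so begin with a few animals and isotype controls. Calculate recovery as cells purified over neutrophils loaded, and compare purity, viability, CD62L and CD11b. Compare lipid profiles too, since platelets contribute lipids of their own. Commit the cohort only if recovery increases without activation, and treat all groups alike.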